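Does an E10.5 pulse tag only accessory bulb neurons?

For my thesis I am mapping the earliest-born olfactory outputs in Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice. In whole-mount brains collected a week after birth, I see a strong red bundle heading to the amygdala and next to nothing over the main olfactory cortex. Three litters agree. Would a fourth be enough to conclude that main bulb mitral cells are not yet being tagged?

No. Your reporter barely labels main bulb mitral axons even when the driver captures those cells, and a fourth litter would hide them just as well.

Give tamoxifen at E12.5, the peak of mitral tagging. If their axons are still missing, you cannot interpret their absence at E10.5. Then redo E10.5 with ROSA26-TRE-mGFP, changing nothing else. Axons traceable to main bulb mitral cells would mean your population is mixed.

Until then, report accessory projections as detected with this reporter, and add that other neurons may also be tagged.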